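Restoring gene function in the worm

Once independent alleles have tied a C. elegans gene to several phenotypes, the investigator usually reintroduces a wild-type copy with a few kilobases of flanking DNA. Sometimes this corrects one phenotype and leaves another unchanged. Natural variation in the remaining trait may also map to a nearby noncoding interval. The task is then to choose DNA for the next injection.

Merely adding the mapped interval may fail, because mapping detects only strain differences. Invariant elements can be essential and lie much farther away, in either direction. Begin instead with overlapping fosmids covering about 25–40 kb on each side of the gene, whichever side holds the variant. Co-inject them at about 10 ng/µL each with a marker, allowing them to recombine in the array, and test each singly too. If only the mixture rescues, shorten each end in turn. These distances derive from a single locus and are not known minima.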